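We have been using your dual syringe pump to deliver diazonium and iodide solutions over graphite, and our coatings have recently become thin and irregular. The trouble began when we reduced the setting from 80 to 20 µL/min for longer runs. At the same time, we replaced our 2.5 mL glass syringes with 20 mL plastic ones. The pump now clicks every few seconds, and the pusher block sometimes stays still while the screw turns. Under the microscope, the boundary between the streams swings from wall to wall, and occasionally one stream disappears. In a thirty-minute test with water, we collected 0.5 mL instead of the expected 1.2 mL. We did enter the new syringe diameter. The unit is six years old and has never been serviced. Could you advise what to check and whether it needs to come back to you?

The likeliest cause is a worn or partly engaged drive nut, since the screw turns while the pusher stays still. Your 20 mL plastic syringes aggravate this because they need more force and tend to stick at low speeds.

Please check for blocked tubing, clear any debris from the screw with the power off, and make sure the pusher's release mechanism is fully engaged. Then refit the glass syringes, re-enter their diameter, and repeat the water test at 20 µL/min with the chip disconnected. Each should deliver 0.6 mL.

If it still clicks or underdelivers, send it in for drive nut and screw inspection. If it also passes with the chip connected, carry on with glass, which gives about two hours per fill, and book a routine service.

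Should coatings stay thin once delivery is steady, compare 20 and 80 µL/min at equal run time, since slower flow may let iodine accumulate and trap the grafting radicals.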